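In yeast, the usual 1 mM esculin assay can make a working, low-affinity plant sucrose transporter of the SUT4 type look inactive. Its signal stays at empty-vector background at 1 mM but rises clearly above it at 8 mM. A high-affinity SUT1-type control works at both concentrations, so its success does not validate a negative result. Results differ between labs, but 8 mM at pH 5 is the best starting bet.

The likely reason is low affinity for esculin. Uptake follows v/Vmax = S/(Km + S), so a substrate concentration S far below Km gives little signal. Slow turnover or too little protein at the cell surface could also be responsible.

Dissolve esculin fully at 8 mM in 25 mM phosphate or citrate buffer at pH 5, which gives more SUT4 uptake than the pH 3 that suits SUT1. Avoid high calcium. Resuspend pelleted cells in 200 µL of this solution and shake for 60 minutes at 30 °C. Pellet at 1,300 × g for five minutes and wash twice with 200 µL of phosphate buffer. Read fluorescence at 367 nm excitation and 454 nm emission, divide by OD600, and compare with empty-vector cells at the same esculin concentration.

Confirm specificity by adding 20 mM sucrose during uptake, with 20 mM glucose and sorbitol as separate controls. Expect sucrose to remove about half of the signal and the controls about a tenth.

Because labs get mixed results, anyone setting up a low-affinity transporter should check it once beside empty vector and SUT1 on one plate, at 1 and 8 mM esculin, with and without sucrose or sorbitol. Keep the lowest concentration that gives sucrose-sensitive uptake above background.

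If SUT1 also fails, troubleshoot the assay. If only your transporter stays at background, check that it reaches the plasma membrane, then try radiolabelled sucrose before calling it inactive. Some working sucrose transporters, such as monocot type II proteins, do not carry esculin.

This behavior is known for potato StSUT4 in yeast, so check before relying on it for other transporters. The 8 mM concentration is not an established minimum or optimum, and 1 mM remains right for high-affinity SUT1-type transporters.

By default, start a low-affinity transporter at 8 mM esculin and pH 5, with a matched empty vector and sucrose competition.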